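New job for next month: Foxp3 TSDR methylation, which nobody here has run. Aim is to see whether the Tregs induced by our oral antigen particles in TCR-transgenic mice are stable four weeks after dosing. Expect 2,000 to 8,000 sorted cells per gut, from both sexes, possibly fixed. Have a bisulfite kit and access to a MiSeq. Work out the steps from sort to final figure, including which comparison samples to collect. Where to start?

Start with a pilot of targeted bisulfite amplicon sequencing on spare splenic Tregs and naive CD4 cells from a male, at 500, 2,000 and 8,000 cells, both fresh and fixed. Tregs should be largely demethylated and naive cells almost fully methylated. Use males for the main experiment if you can, because Foxp3 is X-linked and the inactive X limits female Tregs to about 50% demethylation. Otherwise, analyse the sexes separately and never pool them.

From five or six mice per group, sort live transgenic Foxp3+ and Foxp3-negative cells from gut and mesenteric nodes at four weeks. Collect the same shortly after dosing, plus a soluble antigen group and any Tregs from empty-particle controls. Wild-type splenic Tregs provide your demethylated reference, while naive cells and fresh TGF-β-induced Tregs made with anti-CD28 provide methylated ones.

Demethylation alone will not show that your particles induced the cells, since even Rag-deficient DO11.10 mice can have demethylated gut Tregs without dosing. This may not hold for your line or colony, so count gut Tregs in untreated mice first. If they are plentiful, transfer naive Foxp3-negative cells into congenic hosts and sort donor Tregs, pooling mice as needed.

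Sort unfixed cells if you have a reporter, collecting into low-bind tubes. Fixed cells need overnight proteinase K digestion at about 56 to 60°C to recover usable DNA. Convert the lysate directly if your kit allows, and elute in 10 to 15 µl.

Use published mouse TSDR bisulfite primers with Illumina overhangs, aiming for 200 to 300 bp, and a uracil-tolerant hot-start polymerase for 35 to 40 cycles. Split each sample into three PCRs, since disagreement reveals when too few molecules survived. Include a no-cell blank and a 50:50 reference mixture to detect contamination and bias. Bead-clean, index for eight cycles, and run paired 250-base reads with about 20% PhiX. A few thousand reads per replicate is plenty. If replicates disagree, shorten the amplicon or pool mice.

Call methylation with Bismark, requiring about 99% conversion at non-CpG cytosines. For the figure, show a heatmap of CpGs by sample beside the percentage of mostly demethylated reads, with one point per mouse. Values approaching your sex-matched Treg reference support stability, while Foxp3 retention after transfer or inflammatory challenge would test it directly.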